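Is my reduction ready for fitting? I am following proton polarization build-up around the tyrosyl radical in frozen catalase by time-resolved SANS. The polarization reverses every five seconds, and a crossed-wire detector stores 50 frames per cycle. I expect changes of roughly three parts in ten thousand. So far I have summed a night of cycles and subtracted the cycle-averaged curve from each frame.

Not yet, because the detector itself may oscillate in step with the frames, by as much as your signal. That survives your subtraction, and leaked beam spreads it along the wires into low Q. Measure matched solvent with the same microwave cycle, trigger, frames, geometry and beamstop, to similar precision. On a common scale, remove each run's own cycle mean, then subtract the solvent's remainder from the protein's, frame by frame. Do not normalize frames to a beam spot, where this detector oscillation can masquerade as changing transmission.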